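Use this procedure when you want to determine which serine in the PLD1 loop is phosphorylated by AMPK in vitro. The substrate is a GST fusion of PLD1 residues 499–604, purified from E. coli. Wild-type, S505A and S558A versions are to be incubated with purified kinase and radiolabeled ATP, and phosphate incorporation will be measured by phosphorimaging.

Substitution at Ser-505 needs care when full-length PLD1 is tested for activation. Alanine appears to abolish basal activity, though this is far from proven, so those assays use S505Q to keep a lost response interpretable. This fragment has no lipase activity to lose and serves only as a phosphate acceptor, so alanine is suitable.

1. Sequence all three inserts, because an unintended change could alter recognition by the kinase.
2. Check the purified fusions on a gel and use equal amounts of intact protein, because less substrate can mimic a lost site.
3. Include GST alone and a reaction without kinase, to reveal labeling of the tag or contaminating kinase activity.
4. Incubate all samples with AMPK for the same time within the linear range, so that signals are comparable.
5. Separate by SDS-PAGE and normalize each radioactive band to its Coomassie stain, to correct for loading.

Proceed with the alanine mutants as planned. If S505A loses the label while wild type and S558A retain it, assign the site to Ser-505.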